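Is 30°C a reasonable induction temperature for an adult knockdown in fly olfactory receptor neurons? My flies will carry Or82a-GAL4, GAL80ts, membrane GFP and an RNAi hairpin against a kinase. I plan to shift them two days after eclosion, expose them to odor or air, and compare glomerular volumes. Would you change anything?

Go ahead at 30°C, with control flies kept at the same temperature for the same time. That shift becomes a concern when these neurons express tetanus toxin light chain, which can injure their axons even with adult-only expression and so confound a volume measurement. Your effector is a hairpin, and your flies carry no such toxin. You therefore have no reason to borrow the aging period and cooler shift tried with it, and cooling could weaken your knockdown. Use the ordinary induction and compare volumes with your temperature-matched controls.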